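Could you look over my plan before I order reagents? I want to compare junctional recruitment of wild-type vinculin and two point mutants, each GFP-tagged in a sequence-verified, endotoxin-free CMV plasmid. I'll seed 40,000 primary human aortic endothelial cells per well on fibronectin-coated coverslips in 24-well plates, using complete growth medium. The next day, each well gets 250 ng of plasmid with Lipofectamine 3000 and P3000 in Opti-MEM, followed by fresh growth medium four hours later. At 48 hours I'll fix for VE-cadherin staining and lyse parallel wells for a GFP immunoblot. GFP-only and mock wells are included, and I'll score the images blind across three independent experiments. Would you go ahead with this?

The step most likely to let you down is getting the plasmids into these cells. Primary aortic endothelial cells usually lipofect poorly, and they respond to cytosolic DNA with inflammatory signaling and often death, even when the preparation is endotoxin-free. GFP-vinculin needs about 4 kb of coding sequence, so it will probably fare worse than GFP alone. Your modest dose and four-hour medium change should help, but may not be enough.

Low efficiency alone would be tolerable, because you can score single expressing cells. The difficulty is that each must be healthy, moderately expressing and joined to its neighbors. Lipofection could leave you a few very bright, stressed cells beside gaps in the monolayer. Since vinculin recruitment depends on junctional tension, that damage would alter the very thing you are measuring, and the immunoblot might be too faint to compare the mutants. Mock and GFP-only wells could help diagnose this, but would not rescue the experiment. I can't be sure how your donor lot will behave, though I think the risk is substantial.

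The rest worries me much less. Your seeding density on fibronectin should give confluence by fixation if the cells stay healthy. Endogenous vinculin will compete with the tagged protein, but it is present in every condition, so the comparison remains meaningful. VE-cadherin defines junctions independently of GFP, and blind scoring across three experiments is appropriate.

I would hold off on the Lipofectamine and move the three fusions and the GFP control into a lentiviral vector, where they will fit comfortably. Titrate each virus on your cells to give similar, low expression, transduce a few days ahead, and then seed the coverslips and continue with your staining, blot and scoring as planned. The cloning and packaging will cost a few weeks, but are much more likely to give you intact junctions worth scoring.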